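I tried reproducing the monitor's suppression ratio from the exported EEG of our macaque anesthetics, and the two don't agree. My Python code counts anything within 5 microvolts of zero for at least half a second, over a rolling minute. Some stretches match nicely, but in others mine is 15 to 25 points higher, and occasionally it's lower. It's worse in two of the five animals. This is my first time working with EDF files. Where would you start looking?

Start with the amplitude scaling of the export, since a fixed 5 microvolt threshold is very sensitive to it and it can differ between recordings. Plot one matching minute and one bad minute with your threshold and detections overlaid, then check these in order.

1. Compare each channel's units and physical and digital ranges across animals. MNE returns volts, while pyEDFlib normally returns the header's units. On SedLine, display settings can alter the exported scaling and sample rate, so look for abrupt amplitude changes, clipping or stair steps. Clipped or coarsely digitized stretches may need excluding.
2. Look for dropouts stored as zeros or constants. Your code counts these as suppression, while the monitor probably rejects them. Mask them from both numerator and denominator.
3. Check drift and noise where yours is lower, because an offset or ECG spike can interrupt a suppressed run. Try a 0.5 to 30 Hz bandpass.
4. Match the channel and timing. Use a trailing window (BIS uses 63 seconds) and test for a lag.

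Then sweep the threshold from 3 to 10 microvolts. A different best value for each file suggests scaling, or low amplitude EEG sitting near your cutoff.

Exact agreement may be impossible with a proprietary algorithm. If a gap remains, validate against blinded hand scoring, since the monitor may be the one missing suppression. SedLine sometimes flags suppressed EEG as artifact in dogs, though this may not apply to macaques or your monitor. See whether your higher values coincide with artifact flags, and inspect those stretches before masking them, as they could be the deepest periods.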